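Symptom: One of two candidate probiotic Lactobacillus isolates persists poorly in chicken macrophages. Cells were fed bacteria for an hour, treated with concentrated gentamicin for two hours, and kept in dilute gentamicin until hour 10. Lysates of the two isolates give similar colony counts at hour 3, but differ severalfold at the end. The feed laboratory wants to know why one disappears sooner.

Possible cause: Macrophages take in gentamicin by pinocytosis. Over hours, even a dose that barely kills in medium can lower intracellular counts, especially for the more sensitive isolate.

Remedy: After the two-hour kill, wash three times with warm drug-free medium, lyse baseline wells, and continue without any antibiotics. Plate supernatants after washing, midway, and before final lysis, confirming that their counts per well stay small relative to lysate counts. Recalculate survival as final count divided by baseline count. Distrust a gap that appears only with gentamicin and follows gentamicin sensitivity.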